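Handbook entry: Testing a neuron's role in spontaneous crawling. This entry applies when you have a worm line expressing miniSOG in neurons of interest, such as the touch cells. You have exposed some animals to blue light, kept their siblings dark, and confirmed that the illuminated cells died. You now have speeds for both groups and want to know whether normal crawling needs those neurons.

The customary sibling comparison measures only what illumination adds. Expressing miniSOG in touch neurons can impair crawling in darkness, so siblings may match because both are defective.

1. For touch cells, record undisturbed hermaphrodites on food, because males and worms off food can mask lethargy.
2. Track carriers and background-matched noncarriers, each lit and dark, to separate transgene from light. Include a mec-4 loss-of-function mutant to prove slowing is detectable.
3. **Before interpreting anything, subtract dark noncarrier speed from dark carrier speed.** Use a confidence interval accounting for plate and day. A deficit means a null cannot show dispensability. Touch tests can miss this impairment.
4. Subtract the lit-minus-dark difference in noncarriers from that in carriers to isolate what ablation adds.
5. If dark carriers are slow, try independent or lower-expression lines, since the insertion could be responsible.
6. Confirm by acute ACR1 silencing, checking that strain's baseline too.

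Findings differ between labs, so repeat step 3 for every line. If neither transgene nor light alone changes speed, the sibling comparison stands.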